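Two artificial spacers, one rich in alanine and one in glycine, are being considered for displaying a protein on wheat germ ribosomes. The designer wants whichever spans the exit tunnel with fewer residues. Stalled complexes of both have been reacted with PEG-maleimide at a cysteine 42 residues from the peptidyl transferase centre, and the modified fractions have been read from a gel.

A chain gains PEG only if its cysteine emerges and then reacts. Hence, fraction modified = probability of emergence × yield when exposed. That yield can vary between constructs and be lower for extended chains, so stronger labelling could select the wrong spacer.

Far outside, emergence approaches one, so the plateau gives the yield. Scan each spacer from its plateau inward to about 20 residues, and divide by that plateau. Choose the spacer reaching one half with fewer residues. This reasoning rests on one bacterial peptide, so check it with compact and extended controls.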